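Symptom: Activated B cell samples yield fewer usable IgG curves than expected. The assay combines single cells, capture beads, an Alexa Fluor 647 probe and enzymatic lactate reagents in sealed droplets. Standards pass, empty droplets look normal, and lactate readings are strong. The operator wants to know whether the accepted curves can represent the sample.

Likely cause: Live cells and lactate reagents together can destroy the dye, apparently by oxidation. This can affect half the occupied droplets while cell-free checks still pass.

Diagnosis:

1. Encapsulate the same cells with and without lactate reagents, including your most activated condition. Image every ten minutes throughout the assay.
2. Extract whole-droplet intensity, I, because bead-to-droplet ratios can mask the damage. Use neighboring empty droplets to assess photobleaching.
3. Compute loss (%) = 100 × (first I − lowest subsequent I)/first I.
4. Flag values above the median plus three standard deviations of occupied, kit-free droplets. Rule out tracking and stitching errors.
5. Confirm that cell-free complete mix with added lactate stays stable.
6. Check that 10 mM N-acetylcysteine, given for 30 minutes beforehand and in the droplets, returns flagging to baseline. Keep this diagnostic, since it may alter cells and lactate chemistry.

Action: Record flagged cells as IgG unmeasurable and report their share per condition. Accepted curves underrepresent high lactate producers, so compare their secretion with the kit-free run, and rely on that run for population IgG when fading is frequent.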